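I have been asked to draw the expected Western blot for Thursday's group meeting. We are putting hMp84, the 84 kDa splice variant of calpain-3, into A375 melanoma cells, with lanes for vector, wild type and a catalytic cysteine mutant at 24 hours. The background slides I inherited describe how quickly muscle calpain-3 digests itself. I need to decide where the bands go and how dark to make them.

My first impulse is to draw a shredded wild type beside one enormous mutant band. But that borrows the muscle isoform's behavior. The mutation only stops hMp84 from cutting. It can still be cut by other enzymes, and splicing may have changed how fast it autolyzes.

So I will draw substantial, roughly equal 84 kDa bands in both construct lanes. Each gets the same fragments, with a major one near 60 kDa, equally dark or a little lighter in the mutant. Vector gets only background and any endogenous signal. The big difference belongs in the dishes, where I expect cell loss and detachment mainly with the wild type.

The support for this picture is limited and qualitative, and the role of other proteases is inferred. To check it, I will blot attached and floating cells separately and compare fragment signal divided by fragment plus intact signal. Equal values would point to other enzymes, and a partial drop to both routes. I also need a parallel lysis straight into SDS to exclude extraction damage, and a substrate assay to establish activity.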